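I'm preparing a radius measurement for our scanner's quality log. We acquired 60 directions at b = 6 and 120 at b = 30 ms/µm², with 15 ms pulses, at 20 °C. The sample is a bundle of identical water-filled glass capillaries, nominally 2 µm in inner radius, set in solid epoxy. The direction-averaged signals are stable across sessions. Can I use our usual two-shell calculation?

Yes, the usual spherical-mean calculation suits this sample. In tissue, a stable radius can mislead because thick glial processes may contribute signal alongside axons. They can inflate both the spherical-mean radius and, usually less, the spherical-variance radius, so one compares the two before interpreting either. Your capillaries are set in solid epoxy, however, so all the visible water sits in one population of cylinders. There is no second compartment for that comparison to uncover.

Estimate each shell's spherical mean with a Rician likelihood and divide by the unweighted signal to obtain SM. Set y = √b·SM and calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with shell 1 the lower. For each shell, κ = 7γ²G²δ/(48D₀), using the gyromagnetic ratio γ, gradient amplitude G and pulse duration δ.

Use D₀ ≈ 2.0 µm²/ms for water at your temperature. That puts r²/D₀ near 2 ms, well below your pulse duration, so the long-pulse formula is reasonable. Log the result as the capillary radius, alongside the nominal value and its variation between sessions.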